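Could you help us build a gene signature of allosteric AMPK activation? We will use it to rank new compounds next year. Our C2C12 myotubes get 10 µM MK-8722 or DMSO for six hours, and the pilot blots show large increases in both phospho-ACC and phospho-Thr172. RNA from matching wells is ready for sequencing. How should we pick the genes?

Revisit the dose before sequencing. At 10 µM, MK-8722 can impair respiration and activate AMPK through AMP, so your signature could reward compounds that harm mitochondria. Your Thr172 increase is a warning of this, although it is not proof.

Titrate from 0.1 to 10 µM in your medium for six hours. Collect fresh RNA at the lowest concentration giving strong phospho-ACC and phospho-raptor with Thr172 near baseline. Expect about 1 µM or less, though that estimate comes from short exposures without transcriptional readouts. Pick your genes from those samples.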